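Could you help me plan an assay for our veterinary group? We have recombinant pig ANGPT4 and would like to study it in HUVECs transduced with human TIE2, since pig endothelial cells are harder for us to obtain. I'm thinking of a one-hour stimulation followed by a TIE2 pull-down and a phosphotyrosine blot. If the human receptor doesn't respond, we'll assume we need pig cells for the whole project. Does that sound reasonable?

An angiopoietin can activate TIE2 at cell-cell contacts while producing little signal on that blot. Mouse Angpt4 does so in the cells you plan to use, so a faint band alone shouldn't send you looking for pig cells.

Add confluent coverslips with no ligand, ANGPT1 or your protein, using 500 ng/ml for the hour. Co-stain total and phospho-Tyr992 TIE2, then collect confocal images of randomly selected cells over several experiments. Draw around a few hundred junctions per treatment and ask whether phosphorylated signal divided by total signal exceeds the no-ligand value. Blot companion dishes with the same phospho-antibody to see whether that would suffice.

Can I promise that imaging will catch any activity? I can't, because what holds for the mouse protein may not hold for the pig's. If both readouts are blank while ANGPT1 works, look for enlarged lumens in HUVEC spheroids after 24 hours at 500 ng/ml in aprotinin-free fibrin, and try pig cells if that fails. If the junctions respond, stay with HUVECs, and use imaging unless the blot is also clear.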